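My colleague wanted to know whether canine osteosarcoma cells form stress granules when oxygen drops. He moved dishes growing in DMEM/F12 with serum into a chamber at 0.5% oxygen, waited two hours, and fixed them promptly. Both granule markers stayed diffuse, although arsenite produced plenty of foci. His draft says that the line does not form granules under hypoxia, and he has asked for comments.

The conclusion is premature because DMEM/F12 contains about 0.5 mM sodium pyruvate, which can keep hypoxic granules from forming. Arsenite does not test for that interference. He should rinse the cells into pyruvate-free, high-glucose DMEM with glutamine and their usual serum an hour beforehand, repeat the exposure, and fix immediately. Alongside, he should run growth medium and the new medium with 1 mM pyruvate added, each with normoxic controls. Support for this effect is limited to glioblastoma, so the add-back will tell him whether it applies to his dog cells.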